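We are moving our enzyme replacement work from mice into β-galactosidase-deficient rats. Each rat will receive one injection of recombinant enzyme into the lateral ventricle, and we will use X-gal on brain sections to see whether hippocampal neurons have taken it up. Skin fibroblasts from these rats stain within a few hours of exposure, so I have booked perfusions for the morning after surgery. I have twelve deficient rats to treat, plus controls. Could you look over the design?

Spread those twelve rats over several days. In mice, activity staining is mainly around vessels during the first day and appears in hippocampal neurons at about two days. Your fibroblasts are bathed directly in enzyme, so they cannot tell you how long it takes to accumulate in neurons within tissue. A next-morning perfusion could make successful delivery look like failure.

The mouse timing rests on limited evidence and may differ in rats, so treat this as a pilot.

1. Collect four rats each at 48, 72 and 96 hours.
2. Stain untreated deficient brains alongside them for background, and wild-type brains for the normal neuronal pattern.
3. Score the neuronal layers, including CA3, separately from vessels.
4. If only vessels stain, extend the schedule before altering the dose.
5. Run the main experiment at a time when neurons stain consistently.

Waiting probably costs little. The enzyme's half-life in fibroblasts is about nine days, which would leave roughly three quarters of internalized activity after four days, although rat neurons may differ.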